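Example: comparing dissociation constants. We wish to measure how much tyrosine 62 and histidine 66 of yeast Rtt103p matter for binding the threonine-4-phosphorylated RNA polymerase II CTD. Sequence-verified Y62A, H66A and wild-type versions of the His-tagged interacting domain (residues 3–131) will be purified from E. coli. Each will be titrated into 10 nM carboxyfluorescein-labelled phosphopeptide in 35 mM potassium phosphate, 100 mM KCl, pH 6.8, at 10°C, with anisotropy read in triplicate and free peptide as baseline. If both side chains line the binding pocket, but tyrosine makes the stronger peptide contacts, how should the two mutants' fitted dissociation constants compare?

Both substitutions replace a bulky ring with a methyl group, so we should ask whether they might weaken binding by unfolding the domain. That would be most likely if the side chains held the hydrophobic core together. Here they line a pocket that is open to solvent until the peptide binds, and such positions usually tolerate alanine. The domain is also a helical bundle, which suits alanine, and it is being assayed at 10°C in a mild buffer. A modest loss of stability would leave nearly all of it folded, so misfolding is unlikely to determine the ranking.

We can therefore predict affinity from the contacts removed. Both mutants should bind more weakly than wild type, and losing tyrosine should cost more binding energy. At 10°C, each tenfold rise in Kd corresponds to roughly 1.3 kcal/mol. The Y62A anisotropy curve should lie furthest towards high protein concentrations, and if it does not approach saturation, its Kd should be reported as a lower limit. The expected order is **Kd(Y62A) > Kd(H66A) > Kd(wild type)**.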